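Imaging a brain slice is meant to reveal how a drug draws fluorescent receptors from a neuron's surface into its interior. Neurotensin receptors, however, can move inside before the drug arrives, probably because cutting releases the tissue's own peptide. With fewer left to move, the drug looks weak.

Immunologists meet a similar difficulty when they feed one of the body's proteins to dendritic cells, which display its fragments to T cells. Unfed cells can already provoke a strong response, probably by displaying their own copy. Feeding adds little, and real recognition gets dismissed.

In both cases, the comparison seems to fail because the control has received the stimulus by another route.

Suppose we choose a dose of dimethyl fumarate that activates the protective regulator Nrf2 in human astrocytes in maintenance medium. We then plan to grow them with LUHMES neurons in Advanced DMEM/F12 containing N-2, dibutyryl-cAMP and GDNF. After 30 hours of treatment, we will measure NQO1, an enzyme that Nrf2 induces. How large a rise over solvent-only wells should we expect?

Those wells correspond to the undrugged slice and the unfed cells, and the change of medium offers the other route. If it switches Nrf2 on, an effective drug will seem useless. Here, though, the trigger comes from outside the cells, so we can replace it without having to block anything.

Expect roughly no rise. This medium can lift astrocytic Nrf2 to an apparent ceiling, leaving drugs that act on its restraining protein, Keap1, without effect in co-culture. Evidence is limited and the ingredient unknown, but the baseline climbs even without neurons, cAMP or GDNF.

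Before dropping supplements or adding replicates, test astrocytes alone in both original media and in Neurobasal with B-27, with and without 40 µM drug. Look for a maintenance-like baseline and preserved induction, then confirm that neurons differentiate and the drug works in co-culture.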